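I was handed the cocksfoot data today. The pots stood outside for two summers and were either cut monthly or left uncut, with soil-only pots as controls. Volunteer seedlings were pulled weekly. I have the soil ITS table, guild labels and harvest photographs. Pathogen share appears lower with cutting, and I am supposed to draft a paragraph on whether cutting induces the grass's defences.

Before writing about defences, I need to see whether the effect survives removing its biggest contributor, and learn what that fungus infects. I'll find it by dividing each variant's cut-minus-uncut difference in mean relative abundance by the whole guild's difference. Then I'll verify its name, read its host records and refit without it and any specialists on other plants. Diversity gets refitted too, since losing a dominant raises evenness. Both sets of estimates go in the draft.

The total alone won't do, because "plant pathogen" includes moss parasites such as Eocronartium. Two summers is plenty of time for moss, and pulling seedlings wouldn't remove it. Could the soil-only pots settle this? No, they may simply have been too exposed for moss or its fungi.

If one moss specialist carries the effect, I can claim only that it responded. If cocksfoot pathogens carry it, even a single dominant one, defences deserve a test. The moss explanation has little direct evidence behind it, so I'll compare reads with photographed cover and request separate sequencing of moss and grass.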